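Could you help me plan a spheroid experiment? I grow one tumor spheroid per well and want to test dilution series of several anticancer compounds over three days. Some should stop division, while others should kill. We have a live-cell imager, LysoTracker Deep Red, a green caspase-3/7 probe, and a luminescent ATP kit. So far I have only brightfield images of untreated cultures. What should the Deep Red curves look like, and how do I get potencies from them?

Plan for total Deep Red fluorescence to go down as dose goes up, much as ATP does. The dye's reputation as a stress and senescence marker suggests a rise or a hump, but in spheroids it collects in the living outer layers. Arrest may brighten those layers a little, yet leaves less tissue than in controls. Include plenty of low doses, since the signal can halve severalfold below the concentrations that activate caspases or destroy shape.

1. Seed so that spheroids stay under about 450 µm where possible, as bigger ones develop apoptotic cores unaided. Measure ATP in spare wells on dosing day.
2. Add the caspase probe together with the compounds.
3. After treatment, add 20 nM Deep Red. Follow uptake, which starts leveling off at around eight hours, and choose one reading time for all wells.
4. Record total fluorescence, mean fluorescence, area, and roundness, calculated as perimeter²/(4π × area). If area grows while this index climbs above one, suspect disintegration.
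5. Normalize to vehicle. Fit one descending sigmoid if arrest and killing overlap. If they separate, fit a modest drop followed by a larger one. Each EC50 lies halfway between that phase's local maximum and minimum.
6. Measure ATP in the imaged wells. Expect EC50 values within roughly twofold, and inspect both curves, because either assay can miss a response.
7. Locate the dose where final ATP equals starting ATP. Provisionally call effects below it cytostatic and those above it cytotoxic. Small, intact spheroids with preserved brightness and little caspase signal support arrest, whereas dim, caspase-positive ones support killing.

This approach rests on few cell lines and drugs, with exposures of two to four days. Longer treatments, compounds acting on lysosomes, and other LysoTracker variants may behave differently, so validate each new dye and model against ATP.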